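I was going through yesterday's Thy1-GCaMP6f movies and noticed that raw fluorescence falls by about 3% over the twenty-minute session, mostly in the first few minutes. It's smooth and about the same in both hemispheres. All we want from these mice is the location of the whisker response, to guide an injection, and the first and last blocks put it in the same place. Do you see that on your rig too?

I don't have a rig to compare with, but a smooth 3% fall over twenty minutes is normal for GCaMP6f imaging. It's most likely mild photobleaching, perhaps with some LED dimming as it warms up. Your first and last blocks agree on the location, so I'd use the map and go ahead with the injection.

If you aren't already doing so, calculate ΔF/F against the second or so before each stimulus, which makes drift this slow negligible. Then average the trials and overlay the response center on an image of the surface vessels taken at the same position and zoom. Bring that to surgery, since vessel branches are more precise landmarks than bregma and you can choose an entry point that avoids them.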